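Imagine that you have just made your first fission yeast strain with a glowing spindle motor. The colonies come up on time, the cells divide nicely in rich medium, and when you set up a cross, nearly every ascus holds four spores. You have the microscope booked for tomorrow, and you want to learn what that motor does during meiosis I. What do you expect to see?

Expect something like a weak mutant of that motor. Meiosis I can expose faults that mitosis tolerates, and bad spindles still make spores. With triple GFP on Pkl1, metaphase drags on, the spindle stays short, and practically every zygote sprouts protrusions in anaphase. We know this about only a few tags, so test yours. Film it alongside untagged cells in rich-medium mitosis, mating-medium mitosis and meiosis I, right through spindle breakdown. Look for the mutant's defects, compare assembly, metaphase and anaphase individually, and take your measurements only from phases the tag leaves unchanged.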